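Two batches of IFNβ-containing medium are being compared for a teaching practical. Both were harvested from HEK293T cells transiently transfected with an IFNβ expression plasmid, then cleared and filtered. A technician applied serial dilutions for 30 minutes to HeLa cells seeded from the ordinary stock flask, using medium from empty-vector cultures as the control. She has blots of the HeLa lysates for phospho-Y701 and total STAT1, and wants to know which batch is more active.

The usual approach treats STAT1 phosphorylation as a measure of receptor stimulation, and its weakness appears when the blotted cells transiently overexpress STAT1. They can then carry phospho-Y701 even without IFNAR1. Evidence is sparse and laboratories differ for unexplained reasons, so such cells need untreated and receptor-knockout controls.

To see whether this matters here, write each lane's phospho-to-total ratio as R = b + x + s. Here b is the resting signal, x comes from excess STAT1, and s is the response to added interferon. Dividing by the control lane gives:

F = 1 + s/(b + x).

A large x would flatten the response. However, the plasmid encoded IFNβ and went into the producer cells. The HeLa cells being measured make only their native STAT1, so x is zero and F = 1 + s/b.

The technician can therefore proceed normally. She should calculate R for each lane and plot F against dilution, or plot R if the control is undetectable. The batch that reaches the same subsaturating response at a greater dilution is more active.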